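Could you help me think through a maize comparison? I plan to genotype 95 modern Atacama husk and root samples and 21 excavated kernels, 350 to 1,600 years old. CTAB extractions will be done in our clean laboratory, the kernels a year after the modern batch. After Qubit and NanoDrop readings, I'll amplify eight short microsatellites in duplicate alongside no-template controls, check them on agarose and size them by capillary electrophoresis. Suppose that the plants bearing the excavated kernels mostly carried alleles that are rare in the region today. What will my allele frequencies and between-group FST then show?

The main way to lose this signal would be for modern DNA, or amplicons from your first batch, to outcompete the kernels' own templates. A year's gap does not destroy dried amplicons, and no-template controls miss contamination from grinding tools or CTAB buffer. To erase the difference, however, contaminants would have to dominate many extracts while your controls stayed clean. That is unlikely with separate batches, a clean laboratory kept apart from PCR products, and short targets from kernels preserved in extreme dryness. Cleaning the kernel surfaces and adding extraction blanks would cover the remaining gap.

CTAB extraction can also lose very short fragments and carry over starch or brown inhibitors, while residues can distort NanoDrop readings. Neither instrument tells you how much DNA is amplifiable maize. The likely cost is some failed reactions and dropout of longer alleles, which your duplicates will partly reveal. This can inflate homozygosity, but it would hardly turn rare alleles into the common modern ones across eight loci.

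You should therefore see the difference you propose: alleles that are frequent in the kernels will be rare in the modern samples, and FST will be clearly above zero. Each kernel also carries paternal alleles, but pollen from the same ancient fields should have resembled the mother plants. The exact FST depends on diversity within each group, and highly variable microsatellites can give a modest value even when few alleles are shared, so report the frequencies alongside it.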